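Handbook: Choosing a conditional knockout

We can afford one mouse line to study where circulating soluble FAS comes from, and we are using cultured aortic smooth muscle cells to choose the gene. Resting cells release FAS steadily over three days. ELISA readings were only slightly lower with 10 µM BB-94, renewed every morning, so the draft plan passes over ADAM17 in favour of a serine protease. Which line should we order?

Hold the order, because ADAM17 has not been excluded. BB-94 can spare most multi-day, constitutive shedding even when that shedding depends on ADAM17. Evidence for this is narrow, so settle it in your own cultures.

1. Establish puromycin-selected cells with two independent lentiviral ADAM17 shRNAs, alongside non-targeting, empty-vector and untransduced controls. Leave the untransduced cells unselected. Stable expression avoids the fading seen with siRNA.
2. Collect medium for 72 hours and blot for ADAM17 at both ends, since depletion must last throughout.
3. Calculate 1 − (knockdown ÷ non-targeting control) from soluble FAS per cell. Use at least three biological replicates and two isolates so that one unusual culture cannot choose the mouse.
4. Overexpress TIMP-1, TIMP-2 and TIMP-3 separately against empty adenovirus. Suppression by TIMP-3 alone supports ADAM17. Check caspase-3, because TIMP-3 can kill these cells.
5. Restore ADAM17 to the shortlist if both shRNAs lower release. Pass over it only if strong depletion leaves release unchanged, with a confidence interval excluding a meaningful fall. Repeat weak or conflicting knockdowns before spending the money.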